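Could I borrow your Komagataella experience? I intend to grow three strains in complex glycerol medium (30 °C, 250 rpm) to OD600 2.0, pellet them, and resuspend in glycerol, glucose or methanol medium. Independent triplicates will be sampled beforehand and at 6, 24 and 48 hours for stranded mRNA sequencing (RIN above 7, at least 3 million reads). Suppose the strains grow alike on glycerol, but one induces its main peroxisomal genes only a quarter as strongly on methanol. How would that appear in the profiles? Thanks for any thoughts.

Start with what the strains share. Glycerol and glucose both keep methanol utilisation genes low, while methanol strongly induces AOX1, DAS1, DAS2, catalase and peroxisome proliferation genes such as PEX11. The main ones become so abundant that 3 million reads in triplicate should easily resolve a fourfold difference.

Could switching at OD600 2.0 shape the result? Density affects expression, but to create a strain difference it would have to catch the strains in different physiological states. At that density in complex glycerol medium they should all be growing actively, far from carbon exhaustion. They also grow alike, all receive fresh medium, and each has its own baseline sample, so I'm happy with that starting point.

Timing should then follow the carbon supply. Induction will be well under way at 6 hours. By 24 and 48 hours, substrate depletion may shift the size of the gap and partly derepress these genes in the glycerol and glucose cultures.

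So expect similar, low peroxisomal expression in all three strains beforehand and early on glycerol or glucose. On methanol, all three will induce the cluster, but the weak strain will sit about 2 log2 units below the others, for example rising 25-fold where they rise 100-fold. It will appear as a coordinately paler block on a heatmap and a strain-by-carbon-source interaction in your model, probably most cleanly at 6 hours.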